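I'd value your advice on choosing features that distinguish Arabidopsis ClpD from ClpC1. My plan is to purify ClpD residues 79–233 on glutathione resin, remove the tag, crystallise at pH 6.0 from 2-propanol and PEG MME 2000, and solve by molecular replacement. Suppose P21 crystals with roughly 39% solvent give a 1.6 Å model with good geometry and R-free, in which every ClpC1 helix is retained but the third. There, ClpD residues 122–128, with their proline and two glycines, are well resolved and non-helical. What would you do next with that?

The feature being followed is the backbone of residues 122–128, from construct to coordinates. Truncation could remove a stabilising partner, but this segment lies more than forty residues inside a domain whose other helices fold normally. Tag cleavage alters only a terminus, and internal proteolysis would be hard to reconcile with continuous density. Crystallisation could leave other conformers in solution, although pH 6.0 is mild and 2-propanol tends, if anything, to favour helices.

Packing deserves more thought, because 39% solvent means a tight lattice, and a neighbour may well touch this segment. To create the difference, however, contacts would have to unwind an entire helix while sparing the rest. A proline and two glycines within seven residues already strongly disfavour a helix. Contacts could select one shape of the loop, but are unlikely to explain why it is a loop.

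Finally, molecular replacement could carry the search model into the map. With ClpC1 as the template, that bias would favour keeping the helix, and well-resolved density at 1.6 Å leaves little room for such an error.

The missing third helix is therefore a sound feature for distinguishing ClpD from ClpC1. The next step is to superpose the domains on their shared helices, illustrate the segment with an omit map, note any lattice contacts, and compare the local surface and charge. An alignment of plant orthologues would then show whether the proline and glycines mark the ClpD family generally. Any effect on substrate or adaptor binding remains a hypothesis, best tested by swapping the segment between the proteins.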